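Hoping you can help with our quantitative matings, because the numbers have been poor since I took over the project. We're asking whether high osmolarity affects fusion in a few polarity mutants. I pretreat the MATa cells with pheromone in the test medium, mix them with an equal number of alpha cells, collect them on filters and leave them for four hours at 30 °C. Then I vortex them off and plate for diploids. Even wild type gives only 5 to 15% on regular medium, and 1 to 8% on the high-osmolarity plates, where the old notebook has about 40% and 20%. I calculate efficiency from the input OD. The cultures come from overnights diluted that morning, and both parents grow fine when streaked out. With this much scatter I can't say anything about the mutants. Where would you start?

I'd start by dropping the pheromone pretreatment and replacing input OD with viable counts. Pretreated cells can shmoo before they have a partner to aim at, and they enlarge without dividing, so OD overestimates their number. Check whether the old notebook used either step.

Then run wild type alone in triplicate, with and without pretreatment:

1. Grow both parents overnight so they are still at OD 0.3 to 0.6 in the morning, since cells recently out of saturation mate poorly. Preadapt them to high osmolarity for at least two hours, as acute shock delays mating.
2. Count cells and mix about 1 million MATa with 10 million alpha, so partners aren't limiting. Include a 1:1 mix for comparison with the notebook.
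3. Filter evenly and transfer immediately, cells up, to prewarmed plates for four hours.
4. Resuspend in osmotically matched medium, sonicate briefly and check that the filter is clean. Use matched diluent too, because water can lyse adapted cells.
5. Plate dilutions selecting for diploids, and for MATa plus diploids, and divide the first count by the second. Plate each parent alone as a control.

If your osmolyte is sorbitol, combining it with high-dose pheromone can kill a sizable minority of cells, which would further lower your high-osmolarity numbers. This may depend on strain and dose, so stain with 0.01% methylene blue after pretreatment. If many cells turn blue and you need that step, try 0.5 to 0.75 M KCl, which tends to kill far fewer.

If efficiency stays low, look for zygotes before plating. Plenty of zygotes points to recovery or selection, while few calls for fresh parents from the freezer. Once it works, normalize mutants to same-day wild type on each medium.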